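Does a marker keep its meaning when it moves? The G42 mouse reporter identifies fast-firing inhibitory neurons in neocortex. In piriform cortex it lights up a slower population, which would be a misleading sample of the fast-firing class.

Similarly, several genes used to detect bacterial bile acid conversion turn up in short bowel stool that barely contains the products. Related genes in other bacteria are probably responsible. In each case, different surroundings offer different things to detect.

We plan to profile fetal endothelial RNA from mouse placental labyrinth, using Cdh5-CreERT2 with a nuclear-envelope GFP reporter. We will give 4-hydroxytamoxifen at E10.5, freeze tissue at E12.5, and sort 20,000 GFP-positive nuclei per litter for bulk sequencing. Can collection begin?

Here too, one signal settles identity.

| Signal | Setting | Unintended catch |
|---|---|---|
| G42 | Piriform cortex | Slower neurons |
| Bile genes | Short bowel | Probably other bacteria |
| GFP | Labyrinth | Possibly trophoblast nuclei |

Trophoblast transcripts could thus be reported as endothelial.

With Ai14, this schedule labels sinusoidal giant cells and MCT1-positive syncytiotrophoblast I beside maternal blood, probably owing to their Cdh5 expression. It skips MCT4-positive layer II, and marks fetal endothelium and about 70% of hematopoietic progenitors. Another reporter may differ, so run a pilot. Examine GFP with MCT1 and MCT4 by confocal microscopy, and with Endomucin on adjacent sections. If nonendothelial nuclei are green, add an independent endothelial identifier to the sort, or sequence nuclei singly and classify them by their profiles.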